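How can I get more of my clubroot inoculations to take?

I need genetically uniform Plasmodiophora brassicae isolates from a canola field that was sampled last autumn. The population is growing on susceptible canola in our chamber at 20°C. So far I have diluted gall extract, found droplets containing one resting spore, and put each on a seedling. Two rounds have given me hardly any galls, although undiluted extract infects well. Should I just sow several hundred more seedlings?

Best answer: Change what you pick. A lone spore usually fails, whereas the thousands inside one intact host cell infect most pots. They also usually give a nearly pure isolate, probably because one genotype dominates each cell.

Harvest fresh galls at about five weeks, when spores are mature but decay has not begun, and save tissue for parental DNA. Shake chopped tissue gently in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, in darkness at room temperature. Under an inverted microscope, choose sharply outlined, spore-filled cells without leaks or internal boundaries. Move each through fresh water drops until no loose spores remain. Vortex it gently with small beads in 100 µL of water for about 12 minutes, then apply everything to three six-day-old susceptible seedlings in one pot. Harvest five weeks later.

The evidence comes from one laboratory, and an occasional isolate stays mixed. Sequence purified spores from the parent and every isolate to about 40×, using identical filters that retain mixed calls. Keep isolates with about 1% or less of called SNPs mixed.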